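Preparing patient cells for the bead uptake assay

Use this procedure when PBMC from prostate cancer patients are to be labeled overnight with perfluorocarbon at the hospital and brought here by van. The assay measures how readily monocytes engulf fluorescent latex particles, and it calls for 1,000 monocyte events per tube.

1. Request an identically handled unlabeled culture, because labeling can reduce the measured CD11b+CD14+ fraction by about 90%.
2. Count live monocytes in both using counting beads, since overall viability misses this change.
3. Gate with CD45, CD11b, HLA-DR and CD33, because scarce CD14+ events cannot tell you how many monocytes remain.
4. Pending our own figures, assume 5–12% of the unlabeled CD11b+CD14+ frequency so that acquisition does not stop short. A 5% baseline requires 1,000 ÷ (0.05 × 0.05), or 400,000 live CD45+ singlets.
5. Set up only as many assay tubes as the counted monocytes support.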